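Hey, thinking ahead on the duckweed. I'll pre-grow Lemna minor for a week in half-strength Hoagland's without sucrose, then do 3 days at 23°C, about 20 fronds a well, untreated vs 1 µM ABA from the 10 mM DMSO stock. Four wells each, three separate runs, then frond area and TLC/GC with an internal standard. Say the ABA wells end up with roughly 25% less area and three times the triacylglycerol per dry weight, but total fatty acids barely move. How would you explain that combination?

Let's start with what differs between the wells. The ABA brings DMSO with it, and solvent can affect growth and membranes, so could we be crediting the hormone with a solvent effect? Going from 10 mM to 1 µM is a 10,000-fold dilution, which leaves 0.01% DMSO. We'd expect to need roughly tens of times more to slow growth noticeably, while 1 µM ABA is a properly active dose in duckweed. Matching the solvent is easy, but its absence won't plausibly explain a tripling of triacylglycerol.

Next we check the denominator. ABA tends to make fronds store starch, which adds dry weight. That would dilute both lipid measurements equally, so it can't create a threefold rise in one relative to the other. It could hide a modest gain in total fatty acids, which we can check by also expressing them per well.

Now we draw the two pools. Most frond fatty acids sit in membranes, especially chloroplast galactolipids, and very few are in oil. As a rough illustration, we start with 100 units, of which 2 are in triacylglycerol. Tripling takes that to 6. If all the extra is newly made, the total reaches only 104, and if it comes from membranes, the total stays at 100. Either would look nearly flat by GC.

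So we'd read this as a real ABA response, with fronds expanding more slowly and putting a larger share of their fatty acids into storage. Acyl chains that would have built new membranes, or that are released by membrane turnover, end up in a pool too small to move the total. The flat total doesn't tell us which source dominates. For that, we'd look at the galactolipid bands and the oil's composition, where more 18:3 alongside falling MGDG would point towards membrane recycling.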